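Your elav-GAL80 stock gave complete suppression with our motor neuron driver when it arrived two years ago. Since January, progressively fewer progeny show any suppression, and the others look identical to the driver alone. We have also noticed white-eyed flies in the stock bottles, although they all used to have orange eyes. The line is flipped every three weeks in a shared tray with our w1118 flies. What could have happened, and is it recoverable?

Your stock has almost certainly been contaminated with w1118 flies, and it should be recoverable as long as some orange-eyed flies remain. The orange colour comes from the mini-white marker on the transgene, so white-eyed flies have no insert. A few strays can spread over successive generations, leaving a mixture of flies with two, one or no copies. That explains why progeny show either suppression or none. If the stock was balanced, loss of the balancer could have sped this up. Silencing or mutation of GAL80 is much less likely.

To confirm it, run a GAL80 PCR on about eight single flies of each eye colour, with w1118 as a negative control and a genomic amplicon to check the DNA. White-eyed flies should be negative and orange ones positive. If the white-eyed flies are positive, suspect silencing and replace the stock.

To recover it, cross about ten of the darkest-eyed males individually to white-eyed balancer virgins for the insertion chromosome. Use males because females from the bottles will already have mated, and don't simply pool orange flies, since many will be heterozygous. After a few days, cross each male to your driver and reporter as well, and keep only families whose father gives full suppression in all or about half of the relevant progeny. Intercross their orange-eyed, balanced offspring, then select against the balancer if homozygotes are healthy. If the insert is on the X, all daughters will carry it, so cross them to FM7 males and recover it in their sons. Allow six to eight weeks, and retest the finished line.

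If few orange flies remain or you need it sooner, request a fresh copy and discard the old bottles. Either way, keep two copies away from the w1118 tray and check eye colour at every flip. Repeat any experiments since shortly before January in which you couldn't verify GAL80 in the flies scored, because some will have been effectively driver alone.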